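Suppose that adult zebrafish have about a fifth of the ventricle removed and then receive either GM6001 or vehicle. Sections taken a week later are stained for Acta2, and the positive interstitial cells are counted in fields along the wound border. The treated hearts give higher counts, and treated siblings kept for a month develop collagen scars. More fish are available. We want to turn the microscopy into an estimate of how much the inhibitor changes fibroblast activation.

Split the Acta2 count by an independent fibroblast label, and measure activation separately. The reason follows from how the count arises.

Let F be the number of fibroblasts, p the fraction of them that stain for Acta2, V the number of vessel-associated Acta2+ cells, and U all other Acta2+ cells. The total is pF + V + U. Vascular smooth muscle confirms that the antibody works. Excluding V then leaves the interstitial count:

A = pF + U

For A to measure activation, activated fibroblasts must acquire Acta2, and U must be small or constant. Neither condition holds here. After resection, zebrafish fibroblasts induce postnb and fn1a/b without detectably inducing acta2, so activation can leave A unchanged. Under GM6001, the added Acta2+ cells lack a col1a2 reporter, so essentially the whole rise appears to belong to U.

Separating these terms determines the procedure.

1. To observe F, use a col1a2 or tcf21 reporter with Acta2 and nuclear stains, remembering that tcf21 includes epicardium. Add fli1a to distinguish endocardium, whose col1a2 transcription could inflate F.
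2. To distinguish injury from treatment, sample uninjured hearts and both arms at three and seven days.
3. Sort about 650 cells per heart into reporter-only (R), Acta2-only (U), double-positive (D) and negative classes.
4. Since D estimates pF, the fibroblast share of A is D/(D + U). It should lie near zero, although your counts decide.
5. Since unlabelled fibroblasts could fall into U, confirm with a second marker or lineage tracing.
6. Estimate activation from fibroblast abundance, (R + D)/cells scored, and from postnb and fn1a/b levels within fibroblasts.

A alone supports only "more interstitial Acta2+ cells of undetermined identity". It cannot justify "myofibroblast-like", contractility or blame for the scar. The overlap evidence extends to just one reporter, one nonspecific inhibitor and the first week, so measure D afresh under other conditions.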